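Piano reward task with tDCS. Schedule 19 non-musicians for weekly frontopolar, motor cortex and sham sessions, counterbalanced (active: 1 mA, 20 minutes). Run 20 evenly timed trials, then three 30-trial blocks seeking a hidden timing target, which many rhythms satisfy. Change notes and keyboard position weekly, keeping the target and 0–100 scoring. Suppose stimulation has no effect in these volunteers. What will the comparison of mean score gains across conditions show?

If stimulation does nothing, the three condition labels can differ systematically only through something else associated with them. The main candidate is session order. The timing target and scoring stay the same each week, so changing the notes and keyboard position may not prevent participants from reusing a rewarded rhythm or a better search strategy. Later sessions could then show faster learning, or smaller gains because scores start higher. The fact that many rhythms satisfy the target makes exact recall less necessary, so some transfer is plausible.

For this carry-over to create a condition effect, however, one condition would have to fall disproportionately early or late. Counterbalancing spreads each condition across the three weeks. Nineteen participants cannot be divided perfectly, but the best allocation puts six or seven in each condition in each week. The resulting bias is roughly one nineteenth of the difference between weeks, so even a 10-point order effect would shift a condition contrast by only about half a point. That is likely to be small beside the ordinary variation in how quickly someone finds a rewarded rhythm. Carry-over specific to a stimulation condition is also excluded by the premise that stimulation has no effect.

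Practice could still add within-person variability or compress later gains toward the score ceiling. This would reduce sensitivity to a real effect, but it would not favour any condition. Including session number in the analysis would absorb the average order effect.

The comparison should therefore show similar mean score gains for frontopolar, motor cortex and sham sessions, with differences consistent with sampling noise and most likely no significant condition effect. Scores will probably improve across blocks in all three conditions, and any effect of week should appear separately from stimulation.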